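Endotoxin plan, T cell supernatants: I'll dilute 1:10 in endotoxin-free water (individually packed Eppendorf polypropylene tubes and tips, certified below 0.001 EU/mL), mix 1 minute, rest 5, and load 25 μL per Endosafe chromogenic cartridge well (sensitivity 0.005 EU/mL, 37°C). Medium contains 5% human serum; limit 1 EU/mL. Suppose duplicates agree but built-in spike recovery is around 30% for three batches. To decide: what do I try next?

The cartridge times the colour released by an endotoxin-triggered protease cascade, so anything slowing those enzymes or hiding endotoxin looks like a cleaner sample. Even endotoxin-free supernatant should return 50–200% of the spike. Your 30% makes the runs invalid, however well the duplicates agree.

Serum is the leading suspect. At 1:10 you still have 0.5%, containing protease inhibitors as well as lipoproteins and other proteins that bind endotoxin. Dilution weakens these effects, and heating denatures many of the proteins while largely sparing endotoxin. An unsuitable pH is less likely after tenfold dilution into buffered reagents. The plastics could also contribute, since certification of low endotoxin doesn't by itself exclude inhibitory leachables. Adsorption to your tubes cannot explain this result, because the spike never touches them. Water taken through the same tubes, tips and timings will settle that; if it also fails, switch to depyrogenated glass.

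I'd next run that blank and one batch at 1:50, going to 1:100 if needed. Your maximum valid dilution is 1 divided by 0.005, or 1:200, and these dilutions give detection limits of 0.25 and 0.5 EU/mL. Further dilution will probably restore recovery. If it stays low or marginal, heat the 1:10 dilution at about 70–75°C for 10–15 minutes, cool, vortex and dilute to the final strength. Confirm the chosen method on all three batches, including endotoxin added to undiluted supernatant, because the built-in spike cannot reveal masking or losses before loading.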